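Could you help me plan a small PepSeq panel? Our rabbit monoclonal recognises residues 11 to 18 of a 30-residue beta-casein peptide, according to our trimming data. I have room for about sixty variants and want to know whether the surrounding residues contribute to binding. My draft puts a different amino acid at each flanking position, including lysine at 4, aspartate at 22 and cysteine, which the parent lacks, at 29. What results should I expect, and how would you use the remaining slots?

Expect the cysteine variant to score below wild type, despite its distance from the epitope. Dimerisation might seem to promise better capture, but a lone cysteine usually costs enrichment in PepSeq. Your lysine and aspartate variants could move substantially in either direction.

Your draft cannot separate amino acid effects from position effects, so I would revise it as follows.

1. Put each of ten amino acids, including cysteine, at the same six flanking positions.
2. Run them in triplicate with wild type, buffer-only controls and a large background of nonbinding peptides.
3. Divide each variant's enrichment Z score by the wild-type Z, and group the ratios by introduced residue.
4. Take the cysteine median as your penalty estimate, and use the spread of the others to gauge context effects.
5. Before claiming a flanking contact, test all 19 replacements there and require most to abolish binding.

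Few antibodies have been examined this way and the mechanism is untested, so let your own six cysteine variants tell you how large the loss is.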